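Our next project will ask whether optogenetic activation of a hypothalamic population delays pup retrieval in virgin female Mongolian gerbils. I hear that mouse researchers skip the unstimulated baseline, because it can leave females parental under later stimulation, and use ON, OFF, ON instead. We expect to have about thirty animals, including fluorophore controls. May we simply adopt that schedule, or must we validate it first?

You can start with it as your best bet, but check before relying on the order effect in gerbils. That effect is established in virgin mice, for retrieval latency during activation of perifornical urocortin-3 cell bodies. Even there, ON, OFF, ON is a workable schedule that has not been shown to be optimal. Opening with a baseline is still the riskier choice, since you cannot make a female naive again.

Habituate without pups, skip retrieval screening, and stimulate at first contact. Give controls the same order and light, with fixed intervals of at least 24 hours. Censor non-retrievers' latencies and test the group-by-session interaction. The mouse pattern would put the deficit mainly in session three.

To establish that order matters in gerbils, or to justify a baseline, randomise naive opsin and fluorophore females to one unstimulated pup session or a pup-free session before the three tests. A baseline is acceptable only if the opsin-control difference in the second ON session stays intact.

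With thirty animals, run two groups of fifteen, stimulate first, and make no claim about gerbil order effects until that check is done.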